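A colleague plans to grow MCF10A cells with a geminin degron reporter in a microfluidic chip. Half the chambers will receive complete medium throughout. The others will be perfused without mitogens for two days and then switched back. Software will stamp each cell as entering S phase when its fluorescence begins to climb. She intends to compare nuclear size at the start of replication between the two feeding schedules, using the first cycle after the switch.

The plan needs a direct measure of DNA synthesis, because the stamp does not mean the same thing in both sets of chambers. Reporter onset marks APC/C-Cdh1 inactivation. Under continuous feeding, that is roughly when synthesis begins. In the first cycle after starvation, however, median EdU in MCF10A cells becomes detectable about an hour later. She would be measuring one group around the start of detectable replication and the other ahead of it.

I recommend adding these steps.

1. Image both feeding schedules in parallel, with identical software settings for onset.
2. While the refed cells are entering S phase, end the recording by perfusing all chambers with 10 μM EdU for 15 minutes.
3. Fix and stain on the chip, and link each nucleus to its recorded trace.
4. Group cells by time since onset, aiming for more than 50 per bin, and plot median EdU for each schedule.
5. Use one criterion to find where each curve clearly exceeds background, and see whether replicate chips agree.

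She should not simply program in a one-hour offset. That is an approximate population value, based on limited evidence, for Geminin(1-110)-mCherry after 48 hours of starvation, and her software may call onset differently. Nor should she relabel EdU-negative cells just past onset as G1, since nobody has established whether their replication has yet to start or is still too slow to see.

If both curves rise at onset, her analysis can stand. If the refed curve trails, a first thing to try is adding her measured lag to that group's onset times, which gives only a population estimate of when synthesis becomes detectable. In that case, or if staining on the chip proves impractical, she should present her per-cell measurements as nuclear size at APC/C-Cdh1 inactivation.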